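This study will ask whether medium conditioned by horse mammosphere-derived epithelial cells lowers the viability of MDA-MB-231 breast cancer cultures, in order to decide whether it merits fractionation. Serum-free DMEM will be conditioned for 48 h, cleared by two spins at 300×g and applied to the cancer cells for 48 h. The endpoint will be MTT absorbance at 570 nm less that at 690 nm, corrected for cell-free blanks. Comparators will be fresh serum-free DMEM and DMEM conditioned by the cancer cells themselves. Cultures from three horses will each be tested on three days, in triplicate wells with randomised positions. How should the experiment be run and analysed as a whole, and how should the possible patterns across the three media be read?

Fractionation will be justified if horse-conditioned medium consistently gives a lower signal than both fresh and cancer-conditioned medium.

Condition both cell types at comparable densities and volumes, seed the target cells evenly at a subconfluent density, and put all three media on every plate. After the wavelength and blank corrections, average the triplicates and express each medium relative to that plate's fresh control. Average the three days for each horse, since the horses are the biological replicates. Report each horse's ratios against both comparators, with means and confidence intervals calculated on the log scale. With only three animals, size and consistency will be more informative than a P value.

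If cancer-conditioned medium matches or exceeds fresh medium while horse medium falls below both, the result supports an inhibitory activity from the horse cells. If both conditioned media fall equally, ordinary medium exhaustion is the simpler explanation. If both fall but horse medium falls further, the extra reduction is the candidate activity. If horse medium matches or exceeds fresh medium, there is no inhibition to pursue. An effect from only one horse calls for more donors.

A lower MTT signal could reflect fewer cells or slower metabolism in living ones, but this does not alter the decision. Killing, growth arrest and metabolic suppression would each be worth isolating, and the same assay can track any of them through the fractions. The result will be reported as reduced MTT viability.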